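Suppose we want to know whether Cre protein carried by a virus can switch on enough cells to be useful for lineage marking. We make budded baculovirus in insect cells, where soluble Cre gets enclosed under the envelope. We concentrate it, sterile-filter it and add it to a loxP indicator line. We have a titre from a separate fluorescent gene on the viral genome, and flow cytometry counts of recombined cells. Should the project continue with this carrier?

We cannot decide yet, because we may be judging our own handling. Look at where the filter came. When concentrated baculovirus goes through a membrane, delivery of free protein can collapse while gene delivery barely moves. Our reassuring titre could persuade us to abandon a perfectly good carrier. Envelope shearing is the suspected explanation, though it has not been proved.

So make it again. Put the clarified, dilute medium through 0.45 µm PVDF, and only then pellet the virus, at 80,000 × g for 90 minutes. Resuspend gently in ice-cold sterile PBS. From there on, rely on aseptic technique, and culture a sample to check it.

What did our old finish cost us? No universal factor will tell you, so filter a portion of the new concentrate. Titrate both portions and give cells the same number of transducing units each, staying below saturation. If the filtered portion gives less recombination with equal viral reporter expression, it has lost cargo. Base the project's future on what the untouched portion achieves.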